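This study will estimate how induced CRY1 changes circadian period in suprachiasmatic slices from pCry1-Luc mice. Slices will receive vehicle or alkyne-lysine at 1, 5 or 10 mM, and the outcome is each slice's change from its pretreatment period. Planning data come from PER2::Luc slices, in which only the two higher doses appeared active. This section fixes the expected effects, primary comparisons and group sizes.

Sensitivity to CRY1 depends on the reporter line. PER2::Luc slices carry a modified CRY1 binding partner and lengthen less than pCry1-Luc slices, so unadjusted planning data would understate our effects. We will add 0.7–1 h at each dose, anticipating clear lengthening at 1 mM and up to approximately twofold larger responses above it.

The primary comparisons will be 1 mM and 10 mM against vehicle. For 80% power, n ≈ 19 × (SD/effect)² + 1, which yields 15 per group for a conservative 0.6 h effect and a 0.5 h SD. The 10 mM group will contain 19 to cover losses from damping. Slices without a measurable period will be reported by dose.

Because the adjustment is weakly established and its mechanism untested, both inputs will be updated from a pilot in which the two lines share a virus batch. Lengthening will be attributed to the oscillator if it is sustained over several cycles, reverses on washout and is also present in calcium recordings from those slices.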